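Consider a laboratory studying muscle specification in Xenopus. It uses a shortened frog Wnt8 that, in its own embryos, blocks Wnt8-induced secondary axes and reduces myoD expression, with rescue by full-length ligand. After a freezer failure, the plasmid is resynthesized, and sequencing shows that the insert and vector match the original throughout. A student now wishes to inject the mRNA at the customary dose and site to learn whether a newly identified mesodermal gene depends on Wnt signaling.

The student should use the replacement directly. Choosing a truncation point requires experiment when a design is moved to a different ortholog, since a cut that works in one protein may give a scarce, weak inhibitor in another. Several neighboring endpoints are then compared for abundance and for a phenotype specific to inhibition. Here, however, the plasmid is identical to one validated in the same system. Resynthesis has changed neither the protein nor its endpoint, and a truncation series is unnecessary.

The ordinary procedure applies. Transcribe capped mRNA, check its integrity and concentration, and inject it with a lineage tracer. Include uninjected siblings, siblings given a neutral control mRNA, and a group receiving the established rescue treatment. Fix all groups at the same gastrula stage and stain for the new gene, using myoD as the positive control for inhibition. Score blind and repeat with independent clutches.

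Reduced expression in the injected territory, restored by rescue, supports dependence on Wnt signaling. Whether the gene is a direct target requires a separate experiment.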